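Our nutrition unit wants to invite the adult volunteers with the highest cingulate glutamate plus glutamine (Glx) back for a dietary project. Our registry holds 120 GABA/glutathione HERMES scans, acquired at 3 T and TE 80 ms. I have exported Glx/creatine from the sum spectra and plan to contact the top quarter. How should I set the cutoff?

Rescan candidates with short-TE PRESS and set the cutoff on those values. Despite using every transient without subtraction, sum Glx usually has a larger coefficient of variation (SD/mean) in adults than GABA difference Glx, and it can follow linewidth. Your top quarter could partly reflect shimming.

Switching spectra is insufficient, because neither reliably reproduces PRESS rankings. Rescaling would simply invite the same people.

Agreement differs among laboratories, so check yours by collecting both acquisitions in a subset. Use registry values only if their measure's consistency intraclass correlation with PRESS exceeds about 0.75.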